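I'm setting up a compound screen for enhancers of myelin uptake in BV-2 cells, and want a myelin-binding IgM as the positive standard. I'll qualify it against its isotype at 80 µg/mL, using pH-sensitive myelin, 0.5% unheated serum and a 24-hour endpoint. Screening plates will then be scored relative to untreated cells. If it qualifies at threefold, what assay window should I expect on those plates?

Your reference changes between qualification and use. A fold change carries over only if the old and new references behave alike, and a mock treatment can have effects that no treatment lacks. Any inhibition it causes gets counted as the standard's strength, then vanishes when the reference is swapped.

In your case, the isotype can suppress day-long myelin uptake, so be prepared for less than threefold. For illustration, an isotype running at 70% of vehicle would leave you a real window of 2.1-fold. Acceptance limits built around three would then reject perfectly good plates, and a weaker standard could qualify with no activity whatever. I can't give you the true figure, since suppression is documented for just one control product.

Qualify the standard against vehicle from the outset. Run antibody, isotype and matched preservative-free buffer side by side, all with cells and myelin, on at least three independent occasions. Work out the three pairwise ratios each time, and obtain confidence intervals from their logarithms. Accept the standard if its interval relative to vehicle sits above 1, and set your expected window from that ratio. Use the isotype comparison for the separate question of whether the boost is particular to this antibody.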